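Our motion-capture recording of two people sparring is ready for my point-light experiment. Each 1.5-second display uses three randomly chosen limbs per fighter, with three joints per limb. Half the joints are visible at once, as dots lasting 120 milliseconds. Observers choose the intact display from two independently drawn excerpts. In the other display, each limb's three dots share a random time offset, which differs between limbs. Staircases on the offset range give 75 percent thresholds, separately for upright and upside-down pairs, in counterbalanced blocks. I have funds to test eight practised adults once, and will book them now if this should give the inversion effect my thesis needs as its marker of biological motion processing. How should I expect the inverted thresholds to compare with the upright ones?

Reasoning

An inversion effect requires that turning the display over damages the cue separating the two choices. What is that cue here? Shifting a limb's three dots together preserves its segment lengths, joint flexion and acceleration under gravity. All six limbs therefore move naturally in both displays, and only their relative timing differs. Much of the upright advantage in point-light perception comes from local limb motion, which here gives no help in choosing.

Could whole-body configuration supply the advantage instead? There are eighteen joints, with nine visible, so each fighter has four or five dots at once. A given limb is complete about an eighth of the time, and a given pair of limbs under two percent of the time. Observers can integrate across roughly twelve dot lifetimes, but the limbs and excerpts keep changing. That is thin evidence about posture. They may rely on limbs starting, stopping and translating together, and such synchrony survives inversion untouched.

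Might the brief dots make the task impossible altogether? A joint moving at one or two metres per second travels 12 to 24 centimetres in 120 milliseconds, a good fraction of a forearm. Motion should be visible, and offsets of a few hundred milliseconds rival the duration of a punch, so I expect measurable thresholds.

Are eight observers too few? If individual inversion effects scatter by 0.15 log units, the standard error is about 0.05. A doubling, at 0.3, would be obvious, whereas a ten percent rise, at 0.04, would be lost. The sample is adequate provided the manipulation produces a sizeable effect.

I expect inverted thresholds close to upright ones, with a real risk of no usable inversion effect. I am only moderately sure, since some configural advantage could survive. Before booking, add a condition giving different offsets to the joints within each limb, which disrupts the limb motion itself, and pilot both versions on yourself in both orientations.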